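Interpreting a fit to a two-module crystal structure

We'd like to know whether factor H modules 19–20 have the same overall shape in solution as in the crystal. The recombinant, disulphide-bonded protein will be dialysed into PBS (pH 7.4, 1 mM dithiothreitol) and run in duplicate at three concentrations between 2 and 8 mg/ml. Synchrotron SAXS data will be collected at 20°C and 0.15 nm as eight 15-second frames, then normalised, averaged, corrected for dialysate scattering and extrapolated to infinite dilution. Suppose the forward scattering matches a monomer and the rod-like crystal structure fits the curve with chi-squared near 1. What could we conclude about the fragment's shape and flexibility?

We could conclude that the fragment is monomeric under these conditions and that its average solution shape matches the rod-like crystal structure at the resolution of SAXS. There would be no need to invoke large bending motions between the modules, although modest flexibility would remain possible.

The forward scattering establishes that the curve comes from single molecules, and extrapolation to infinite dilution removes the effects of interactions between them. The rest of the curve reflects the distribution of distances within the molecule. Two modules joined end to end give a larger radius of gyration and maximum dimension than the same modules folded side by side, so a substantial population of sharply bent molecules would spoil the fit. With realistic error estimates and no systematic trend in the residuals, chi-squared near 1 means that the crystal model accounts for the data to within the noise.

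The dithiothreitol deserves a moment's thought, since each module depends on two disulphide bonds. It is commonly added to limit radiation damage, and disulphides packed within a folded domain generally resist 1 mM far better than exposed ones. More decisively, reduction extensive enough to unfold the modules would push the curve towards that of a disordered or aggregated protein. It would be very unlikely to produce both the monomer mass and a good fit to the folded structure, so it does not undermine this result.

The conclusion about flexibility is narrower because SAXS averages over all molecules and orientations. Small hinge motions, loop movements or twisting about the long axis would barely change the curve, and a rare bent state could go unseen. Modules 19–20 therefore behave in solution as a predominantly extended unit, and crystal packing has not appreciably distorted their overall shape.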